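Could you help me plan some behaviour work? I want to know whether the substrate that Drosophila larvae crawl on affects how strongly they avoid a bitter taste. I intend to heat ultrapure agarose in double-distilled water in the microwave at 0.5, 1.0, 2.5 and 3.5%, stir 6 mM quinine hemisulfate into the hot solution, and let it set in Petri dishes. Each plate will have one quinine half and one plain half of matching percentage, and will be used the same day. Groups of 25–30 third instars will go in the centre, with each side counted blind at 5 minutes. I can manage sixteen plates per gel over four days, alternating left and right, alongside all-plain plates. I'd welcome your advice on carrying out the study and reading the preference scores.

Agarose forms an open mesh that is still 96.5% water at your highest concentration. Raising the percentage makes the surface firmer and harder to burrow into, while small molecules move through it almost as freely as before.

Could quinine's limited solubility leave bland patches in the stiffer gels? It dissolves readily at 6 mM when hot, and stirring distributes it before setting. Any that crystallises on cooling leaves the surrounding water saturated and still bitter, with much the same limit in every gel. Patchiness is therefore an unlikely source of a substrate effect, and I would go ahead as planned.

Stir until clear, pour both halves level, and keep drying time, temperature and lighting constant. Use rinsed, feeding-stage larvae, and run four plates of each percentage daily in shuffled order. Decide beforehand how to score a central neutral strip, and record burrowers and larvae on the lid.

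For each plate, calculate preference as (number on quinine minus number on plain) divided by the total, so that negative scores mean avoidance. The all-plain plates should average near zero. Treat plates as your replicates, giving sixteen per gel, and compare percentages with day as a blocking factor, reporting confidence intervals.

If scores differ across gels, substrate affects quinine avoidance. For example, −0.6 on one gel and −0.2 on another would mean weaker avoidance on the second.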